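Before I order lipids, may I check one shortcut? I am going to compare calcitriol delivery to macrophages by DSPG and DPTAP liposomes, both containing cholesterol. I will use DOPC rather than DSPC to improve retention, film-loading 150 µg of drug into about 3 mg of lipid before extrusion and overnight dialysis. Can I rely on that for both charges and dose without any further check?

Yes, you can rely on the improvement with both charges. DOPC retains about 60% of the calcitriol, against about 2% for DSPC, and size and zeta potential hardly shift.

You still need to assay each batch. The 60% is approximate, and any difference in content between your stocks would masquerade as an effect of charge on delivery. Measure both after dialysis on a reversed-phase column at 252 nm. Order the DOPC and give the macrophages equal measured doses, with free drug and matching empty liposomes as controls.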